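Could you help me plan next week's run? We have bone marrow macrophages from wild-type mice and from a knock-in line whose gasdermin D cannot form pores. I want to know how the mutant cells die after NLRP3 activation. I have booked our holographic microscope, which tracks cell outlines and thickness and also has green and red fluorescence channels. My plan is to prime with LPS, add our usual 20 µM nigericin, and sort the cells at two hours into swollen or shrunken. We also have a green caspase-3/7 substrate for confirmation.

The change that matters most is to use 5 mM ATP as your trigger. Nigericin can make macrophages without functional gasdermin D look swollen and necrotic while their apoptotic caspases are active, probably through its own osmotic effects. Your microscope would measure that swelling accurately, and you could miss enough apoptosis to reverse your conclusion. A green endpoint would not rescue you, because pyroptotic cells also cleave the substrate.

1. Plate both genotypes, including wells that will receive ATP with an NLRP3 inhibitor. ATP causes blebbing through its receptor, so some shape changes may not need NLRP3.
2. Prime with 100 ng/mL LPS for three hours.
3. Two hours before stimulation, add your caspase-3/7 (DEVD) substrate and 0.1 µg/mL propidium iodide (PI).
4. Record a baseline, add ATP, and image immediately and every few minutes. Follow some wells past two hours to catch secondary necrosis.
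5. For each cell, calculate lag = PI onset time − DEVD onset time. There is no validated cutoff, so let the spread of wild-type lags define simultaneous.
6. Call shrinkage and fragmentation with a clearly positive lag apoptosis, even if the cell later bursts. Call swelling with simultaneous signals primary lysis. List conflicts as ambiguous, and do not count transient blebbing as death.
7. Plot positive counts over time, divided by the count in a detergent-permeabilized well of matching genotype and density. Expect DEVD to lead by roughly an hour in an apoptotic mutant population, and the signals to rise together in wild type.

The substrate may enter intact cells slowly and shorten the apparent lag. If in doubt, look for annexin V staining without PI uptake, or blot for strong caspase-3 and caspase-8 cleavage.

Evidence for the trigger effect is limited and laboratories report mixed results, so compare ATP and nigericin in a few wells before your booking.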